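A galactose in the middle of a sugar chain can sit against a protein and still be blank on a saturation-transfer NMR contact map. From today's reading, its lines become too broad to measure, probably as it switches between bound and free states. The sharper residues get the credit.

What I take from this is that a zero may only mean that something failed to qualify for measurement. Now to next month's work.

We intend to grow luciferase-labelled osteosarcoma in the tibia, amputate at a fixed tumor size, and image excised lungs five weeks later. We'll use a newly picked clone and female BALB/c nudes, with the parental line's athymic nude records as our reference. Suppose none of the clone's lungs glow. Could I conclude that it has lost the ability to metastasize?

My lungs have to qualify too. A contact needs sharp lines, and a metastasis needs enough cells to outshine background. Small deposits would be my blank galactose, and I'd blame the clone for something the host might have done. Unlike the spectroscopist, who can spot broadening in the ordinary spectrum, I'd get no warning from the image. I need the tissue.

Ewing sarcoma can lose all lung luminescence on this same strain switch while more than half the mice still bear micrometastases. That isn't a universal finding, and for osteosarcoma I can only suspect it.

I'll first put the parental line into about ten untreated BALB/c nudes, ideally beside athymic nudes, then image and step-section every lung. Foci in dark lungs would confirm the problem. Then I'll compare clone and parent in one strain, with histology as the primary endpoint and group sizes set by histological incidence.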